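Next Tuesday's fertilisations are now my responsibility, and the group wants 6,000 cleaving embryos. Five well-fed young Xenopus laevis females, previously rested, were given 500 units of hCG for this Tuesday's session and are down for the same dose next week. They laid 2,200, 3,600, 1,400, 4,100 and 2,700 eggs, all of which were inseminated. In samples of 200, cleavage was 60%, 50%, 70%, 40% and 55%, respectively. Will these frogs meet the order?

A quick forecast would either cut the egg count because the frogs have just laid, or copy this week's total of about 7,200 embryos. The first puts the loss in the wrong place, and the second ignores it. Ovaries carry oocytes at all stages, so the clutches should be about as big again, but they will probably fertilise less well.

First, I multiply each female's egg count by her cleavage proportion and add the results. That gives 7,225 embryos from 14,000 eggs, or about 52%.

Second, I keep the 14,000 eggs and scale cleavage by 0.65, giving about 34%. I should expect around 4,700 embryos.

Third, I work back from the order. Eggs needed = embryos wanted / (0.65 × first-session cleavage), which comes to nearly 18,000. We already use every egg, so extra dishes for these five won't help. I'll keep the dishes per frog unchanged and add two rested females, which should more than cover the missing 1,300 embryos.

Fourth, I'll keep all seven clutches separate. Both yield and cleavage swing widely between animals, and one could fail outright.

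Fifth, I'll score about 200 eggs per clutch as soon as cleavage shows, and fertilise any further eggs available if we are behind.

I shouldn't present 0.65 as settled. The unchanged yield is better supported, and the true loss may be milder. The rested pair will get the same sperm on the same day, so poor cleavage in theirs too would point to a bad day. Over several cycles, I'll divide mean second-session cleavage by mean first-session cleavage and use that ratio instead.

Before injecting, I'll confirm that our ethical approval covers this schedule, since a repeat ovulation temporarily raises stress hormone levels further. The five then get three months off.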